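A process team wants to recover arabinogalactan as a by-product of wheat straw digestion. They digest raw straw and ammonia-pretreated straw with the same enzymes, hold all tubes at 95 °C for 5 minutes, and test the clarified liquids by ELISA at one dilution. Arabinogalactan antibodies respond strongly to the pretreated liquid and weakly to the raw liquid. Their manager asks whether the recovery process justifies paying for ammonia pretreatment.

**1. Do these readings justify the expense?**

They do not yet. Un-pretreated grasses can release arabinogalactan into buffer alone, but brief heating can remove much of its signal and that of rhamnogalacturonan-I, probably as attached proteins precipitate. Liquid from ammonia-pretreated grass can retain arabinogalactan signal despite heating. Identical handling may therefore penalize raw straw and exaggerate the benefit of pretreatment.

**2. How should the team obtain a fair comparison?**

They should repeat both digests and finish with 5 minutes on ice. Next, they should centrifuge for 15 minutes at 4,000 × g and 4 °C, filter cold through low-binding 0.2 µm filters, and snap-freeze aliquots for −80 °C storage. Samples are thawed on ice and coated at a shared dilution. Removing the straw and then boiling is unlikely to help, because dissolved proteins could still precipitate.

**3. What would show whether the original readings were usable?**

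Heated and unheated no-enzyme controls for each straw would have to agree within replicate variation. Evidence for the loss is only semi-quantitative, so no factor can repair the old values. If the controls disagree, costing must wait for the unheated results.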